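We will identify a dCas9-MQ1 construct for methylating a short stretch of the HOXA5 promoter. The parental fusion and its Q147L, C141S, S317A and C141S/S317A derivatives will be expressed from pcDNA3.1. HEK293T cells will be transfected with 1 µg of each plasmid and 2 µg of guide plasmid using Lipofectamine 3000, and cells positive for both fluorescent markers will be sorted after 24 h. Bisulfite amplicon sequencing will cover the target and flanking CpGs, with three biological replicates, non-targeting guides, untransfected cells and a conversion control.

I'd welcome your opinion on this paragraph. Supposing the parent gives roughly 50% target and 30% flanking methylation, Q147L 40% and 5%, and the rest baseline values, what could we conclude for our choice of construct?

Your choice rests on how much target methylation you keep for the flanking methylation you accept. The parent gives a ratio of about 1.7, whereas Q147L gives 8, retaining four fifths of the target signal with a sixth of the spread.

The mutations could alter protein abundance, and sorting on fluorescent markers doesn't guarantee equal fusion levels. If the target were near saturation, less enzyme could spare the flanks, although this would probably take a severalfold drop. Weakened DNA binding by Q147L is the likelier explanation, and C141S removes the catalytic cysteine. Either way, abundance would change the explanation without changing which plasmid performs best.

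Leaky expression in E. coli could also methylate the plasmids and dampen their expression in your cells. However, 40 to 50% target methylation within 24 hours shows that both leading constructs are adequately expressed.

Choose Q147L, provided its target signal clearly exceeds your non-targeting and untransfected controls. It gives the best localised methylation of these five constructs at this dose and time, while the parent spreads too much and the others show no useful activity. That conclusion covers the sequenced HOXA5 region and doesn't establish genome-wide specificity.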